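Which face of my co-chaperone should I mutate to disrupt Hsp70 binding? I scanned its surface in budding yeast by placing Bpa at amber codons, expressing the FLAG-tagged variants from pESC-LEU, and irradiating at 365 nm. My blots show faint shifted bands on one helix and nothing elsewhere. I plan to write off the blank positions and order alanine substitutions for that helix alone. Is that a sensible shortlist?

Hold the order, because your blank positions may include real contacts. Stock pESC-LEU carries a leucine tRNA gene, which the map may not show, beginning 463 nucleotides upstream of the LEU2 start codon. It is reported to greatly impair Bpa incorporation, and protein without Bpa cannot cross-link however tightly it binds.

Confirm that HpaI and SfoI cut only within that gene, digest with both, purify the backbone, and religate the blunt ends. Sequence the junction, check growth without leucine, and move your variants into this vector.

Next, compare full-length protein with and without 0.5 mM Bpa. A substantial band without it means background readthrough. Require a known contact position to give a shift that depends on both Bpa and light, and then repeat the scan. The evidence for interference is qualitative, so run one variant on both backbones to see how much it matters for you.

Choose your alanine substitutions from the new map. Even then, a blank does not exclude a whole face, since Bpa reaches only about 3 angstroms.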